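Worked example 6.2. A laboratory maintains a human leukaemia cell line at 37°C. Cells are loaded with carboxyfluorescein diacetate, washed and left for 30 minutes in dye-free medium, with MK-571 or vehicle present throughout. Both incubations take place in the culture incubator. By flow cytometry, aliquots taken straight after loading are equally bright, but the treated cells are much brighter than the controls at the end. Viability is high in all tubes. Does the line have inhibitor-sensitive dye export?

Compare the treated cells directly with their vehicle control. Set a gate at the control's 95th percentile, find the percentage of treated cells above it, and subtract the control's percentage. Then divide the treated median fluorescence by the control median to obtain the inhibition index.

Assaying at the growth temperature can mislead when that temperature is low. Trypanosoma cruzi epimastigotes grow at 27°C, where controls probably export dye too slowly to separate well from inhibited cells. They should therefore be assayed at 37°C, with a parallel 27°C arm. These leukaemia cells, however, were loaded and allowed to export dye at 37°C, and the populations have clearly separated. Their growth temperature is a suitable assay temperature, and no second arm is needed.

The ordinary interpretation stands. Equal starting brightness argues against a difference in loading, and high viability argues against toxicity. Report that the line has MK-571-sensitive efflux, which supports ABCC-like activity without identifying the transporter responsible.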